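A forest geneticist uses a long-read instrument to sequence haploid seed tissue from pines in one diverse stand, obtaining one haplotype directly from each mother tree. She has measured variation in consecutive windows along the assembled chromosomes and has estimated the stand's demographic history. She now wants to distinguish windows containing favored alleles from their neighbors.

Most people would first train a classifier on completed sweeps. Yet a hard sweep at frequency p leaves a fraction p of haplotypes nearly identical and 1 − p diverse. Recombination creates a similar mixture beside a fixed allele. Centered partial hard sweeps therefore tend to be called linked, rarely soft.

It follows that training needs both stages. Add partial hard, partial soft, and their two linked classes, drawing final frequencies from 0.20 to 0.99. This should recover most partial hard sweeps with little loss elsewhere. Evidence is mixed, so compare both models on held-out simulations.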